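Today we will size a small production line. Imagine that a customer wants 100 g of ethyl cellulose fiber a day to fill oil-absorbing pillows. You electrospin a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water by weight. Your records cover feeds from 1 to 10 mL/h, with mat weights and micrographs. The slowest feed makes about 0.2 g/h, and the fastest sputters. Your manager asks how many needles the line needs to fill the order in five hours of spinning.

Divide 20 g/h by 0.2 and you will order a hundred needles. You may need just one, because your records stop before this solution recovers.

Spinning is poor near 10 mL/h and can remain intermittent at 20–60. At 100–150 mL/h, however, the cone withdraws into the needle and the jet steadies. You would expect splatter, but you get porous, bead-free microfibers, more uniform than the slow ones. Fast flow probably outruns drying at the tip, while ethanol loss may precipitate the polymer in flight.

So find your rate before counting needles. First, work in a fume hood with a grounded collector, because you will release plenty of flammable vapor. Confirm that the pump can handle the back pressure, which may stall it above 150 mL/h. Point a 22 G needle downward and apply 15 kV across 20 cm, near 25 °C and 40% humidity.

Second, run 1, 10, 30, 60, 100, and 150 mL/h. This step matters most. Keep going through the ugly middle settings, and do not stop when the cone disappears.

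Third, collect for ten minutes at each rate, vacuum-dry, and weigh. Yield equals dry mass divided by the product of feed rate, time, and polymer mass per solution volume. Expect some loss to the walls.

Fourth, examine beads and diameters by electron microscopy, cutting fibers frozen in liquid nitrogen to see their pores.

Fifth, take the fastest rate that repeatedly gives a steady jet and separate fibers without beads.

Now divide 20 g/h by your measured output and round up. At something like 25 g/h, one needle suffices. The pores help oil uptake, although the weak mats will need a supporting cover. These expectations rest on one formulation and apparatus, so confirm them over a full five hours before you buy anything.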